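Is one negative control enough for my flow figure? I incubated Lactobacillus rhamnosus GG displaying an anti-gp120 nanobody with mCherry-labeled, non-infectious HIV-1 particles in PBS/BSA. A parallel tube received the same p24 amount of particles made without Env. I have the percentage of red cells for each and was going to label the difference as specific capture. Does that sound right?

Env-deleted particles can cling to lactobacilli more readily than Env-bearing ones, so your control may exaggerate background. The likely cause is bacterial lectins recognizing producer-cell glycoproteins, which BSA won't prevent. Repeat with 50 mM methyl-α-D-mannopyranoside in every binding reaction. Expect Env-deleted labeling to shrink to roughly a fifth while nanobody capture survives. This has had little testing across strains, so run plain buffer alongside once. Also give both particle types to empty-vector bacteria, and define specific capture as the gap between strains receiving Env-bearing particles.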